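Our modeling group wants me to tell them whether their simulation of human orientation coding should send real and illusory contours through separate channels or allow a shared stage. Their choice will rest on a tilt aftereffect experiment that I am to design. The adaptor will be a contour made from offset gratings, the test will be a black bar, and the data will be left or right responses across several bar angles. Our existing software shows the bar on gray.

The architecture will depend on my transfer estimate, and that estimate depends on what lies behind the bar. An illusory adaptor transfers less to a bar on gray than to one among lines resembling its inducers, even with mean luminance equated. With our software as it stands, I could hand over a null and have the group build in a separation that the data never established.

First, I will make a matching test background. Its lines will have the gratings' orientation, width, spacing and luminance, but will run straight through without offsets. They will lie midway between the adaptor's line positions, and the bar will be drawn on top. Gray of equal mean luminance stays as a comparison.

Second, I will control for intersections and luminance with two fields of short lines, one parallel and one orthogonal to the inducers, equal in total length. Both will leave a central strip empty, wide enough to clear the bar at every tilt. I will jitter the ends and positions so that they form no contour and offer no tilt cue. Parallel lines give more transfer, but orthogonal ones give some, so the modelers must not use that condition as zero.

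Third, every observer will complete unadapted and adapted blocks on all four backgrounds, in counterbalanced order. I will fit the responses against bar angle and take the 50 percent point as subjective vertical. Each aftereffect is the adapted value minus the baseline on that same background, which removes additive biases from the lines.

Fourth, I will compare backgrounds directly within observers. Even the matched value should be much smaller than a bar-to-bar aftereffect, so the model should not assume complete transfer.

I will give the group all four estimates. If transfer appears among the lines, I will advise against fully independent channels, whatever gray shows. If it appears nowhere, I will tell them to keep both architectures as candidates.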